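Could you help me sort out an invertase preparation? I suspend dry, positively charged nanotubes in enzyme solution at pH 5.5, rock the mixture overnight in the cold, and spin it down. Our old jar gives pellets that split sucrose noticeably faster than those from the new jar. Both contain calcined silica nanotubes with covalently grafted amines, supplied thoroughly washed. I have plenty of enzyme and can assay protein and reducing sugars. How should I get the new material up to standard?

The usual first move is to measure a binding curve for each jar and adjust the dose, and that is the right move here.

With self-assembling peptide supports, better results from old powder would make me suspect inhibition by unassembled molecules, since storage can convert some of them into harmless tubes. Your tubes are calcined silica. They have no pool of peptide monomer and do not assemble around the invertase, so an assembly period and monomer removal would serve no purpose. Treat this as an ordinary difference between adsorbents.

1. Disperse equal dry masses from both jars in the same buffer. Check the final pH, because aminated supports can shift it, and break up clumps that would hide surface.
2. Add a range of invertase concentrations and rock overnight as you do now. Carry enzyme-only controls and support-only blanks alongside.
3. Spin at your normal speed and measure protein and activity in each supernatant. Bound protein is the input minus what remains in the liquid and subsequent washes.
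4. Wash the pellets in your working buffer, resuspend them, and measure initial rates with steady mixing. Divide total pellet activity by the matching enzyme-only activity to obtain recovery.
5. Plot bound protein per milligram of silica against the concentration left in solution. Also calculate activity per milligram of bound protein.

If the new jar binds less but the bound enzyme works equally well, use proportionally more support, and ask the supplier about surface area and amine density. If it binds just as much but gives less activity, try a lighter load and better dispersion, since crowding or restricted sucrose access may be limiting the rate.

Once you have a ratio that meets your target, repeat it on a separate day and record it against that lot number.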